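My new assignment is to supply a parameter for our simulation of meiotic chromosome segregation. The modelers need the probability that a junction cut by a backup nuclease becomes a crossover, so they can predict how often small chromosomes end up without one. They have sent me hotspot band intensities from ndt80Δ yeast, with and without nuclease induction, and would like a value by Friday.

These intensities could badly inflate that probability. Breaks keep forming in arrested cells, and the nuclease probably diverts early intermediates from becoming noncrossovers, so induced minus uninduced undercounts its noncrossovers. A true half could look close to one.

I will request a rerun in a Rec104 anchor-away strain: accumulate junctions for seven hours, add rapamycin, and induce only after both products level off, about an hour later. Using gains since induction within that culture, I will report crossovers / (crossovers + noncrossovers), flagged as a rough, single-hotspot estimate for accumulated junctions.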